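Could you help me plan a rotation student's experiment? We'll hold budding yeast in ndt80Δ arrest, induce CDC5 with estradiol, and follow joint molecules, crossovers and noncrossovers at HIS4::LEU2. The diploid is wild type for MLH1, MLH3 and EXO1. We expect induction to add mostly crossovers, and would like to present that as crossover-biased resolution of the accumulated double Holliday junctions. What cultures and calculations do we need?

An ordinary arrest with an uninduced control will do, and your interpretation is sound.

The time to worry about this design is when continuing DNA breakage creates the bias. That happens with Yen1ON at this hotspot, where products lean toward crossovers while breaks keep forming and come out roughly even once they stop. For that enzyme, you must shut off new breaks before assigning products to the accumulated junctions.

You are inducing Cdc5 in cells with Mlh1 and Mlh3, which together form MutLγ. The crossover bias of that resolution survives break shutdown, so your student has no need to build a shutdown strain.

1. Sporulate a well-synchronized culture for about eight hours. Check chromosome spreads to see that most cells are fully synapsed.
2. Take a starting sample, then divide the culture. Give one half your usual inducing dose of estradiol and the other an equal volume of vehicle.
3. Sample both halves hourly for about four hours, and verify Cdc5 expression by western blot.
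4. Quantify joint molecules, crossovers and noncrossovers as fractions of total hotspot DNA. Joint molecules should fall after induction as crossovers appear.
5. For each product, calculate the gain over the starting sample and subtract the corresponding gain in the vehicle half. This matters because noncrossovers keep accumulating during arrest and would make the bias look weaker than it is.
6. Compare the two corrected gains. If the noncrossover gain is close to zero, show the gains side by side, since their ratio will be unstable. Repeat with independent cultures.

If joint molecules disappear and the added products are mostly crossovers, have your student report crossover-biased resolution of the accumulated junctions.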